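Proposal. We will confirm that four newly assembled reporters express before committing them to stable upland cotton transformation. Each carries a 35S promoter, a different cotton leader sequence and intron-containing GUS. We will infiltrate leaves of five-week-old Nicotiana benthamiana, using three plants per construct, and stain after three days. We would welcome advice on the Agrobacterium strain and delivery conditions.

Review. Expression here depends on how living tissue receives its delivery vehicle, so a recipe borrowed across hosts could make good constructs look dead or provoke misleading stress.

That is a real difficulty in cotton cotyledons. The customary GV3101 gives only about a tenth of LBA4404's activity there, and EHA105 about a quarter. LBA4404 is therefore preferred for weak signals, although it and Silwet L-77 raise wound-responsive transcription, leaving EHA105 with 0.01% Tween 20 as the compromise for stress studies.

However, that ranking belongs to the tissue inoculated, whatever the source of the DNA. Your leaves are N. benthamiana, where GV3101 is well established for expressing 35S constructs. Use GV3101 in your standard acetosyringone infiltration buffer, apply it with a needleless syringe, and stain on day three.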